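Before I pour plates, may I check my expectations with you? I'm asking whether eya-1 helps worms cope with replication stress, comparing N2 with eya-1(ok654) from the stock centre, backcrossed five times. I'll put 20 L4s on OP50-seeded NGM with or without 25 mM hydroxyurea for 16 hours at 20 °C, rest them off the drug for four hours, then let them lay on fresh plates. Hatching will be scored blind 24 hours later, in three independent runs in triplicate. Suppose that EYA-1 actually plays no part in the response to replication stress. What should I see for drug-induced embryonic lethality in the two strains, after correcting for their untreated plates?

Hydroxyurea depletes dNTPs and stalls replication in the germline, so it should cost both strains some embryos. If EYA-1 plays no part, the mutant should cope as well as N2. Could something else in the deletion strain make it sensitive? Five backcrosses leave roughly 3% of the unlinked original background, plus the region around eya-1. A surviving mutation would also have to affect the hydroxyurea response specifically, since your untreated plates account for ordinary differences in viability. That is a long shot, and I wouldn't expect it here.

The mutant may hatch less well without the drug, so divide treated hatching by untreated hatching within each strain and run. For illustration, a fall from 100% to 85% in N2 and from 80% to 68% in the mutant both mean 15% induced lethality.

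You should see about the same corrected lethality in the two strains, probably modest at this dose, with differences within the scatter of your three runs and no consistent direction.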